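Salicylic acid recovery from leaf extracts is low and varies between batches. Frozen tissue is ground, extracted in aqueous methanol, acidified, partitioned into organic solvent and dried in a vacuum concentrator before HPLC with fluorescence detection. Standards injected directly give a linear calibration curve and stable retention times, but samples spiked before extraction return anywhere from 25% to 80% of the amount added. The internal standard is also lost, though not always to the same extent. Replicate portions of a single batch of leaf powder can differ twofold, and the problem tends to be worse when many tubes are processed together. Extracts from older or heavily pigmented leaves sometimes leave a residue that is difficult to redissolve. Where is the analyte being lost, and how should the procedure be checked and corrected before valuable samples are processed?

The likeliest loss is in the vacuum concentrator. Free salicylic acid sublimes, especially when warmed or left after drying, and larger batches leave early-drying tubes exposed longer. Add about 20 µl of 0.2 M sodium acetate to the organic extract to hold it as the salt, dry without heat, and remove tubes while slightly wet.

Next suspect the partition. Remove most of the methanol before acidifying, confirm pH 2 or below, and extract twice with 1:1 ethyl acetate and cyclohexane. Waxy residue can also trap analyte, so dissolve it in a little methanol, sonicate, dilute with mobile phase and centrifuge.

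To locate the loss, dry standard alone with and without acetate, removing tubes promptly or an hour late. Then spike triplicate portions of pooled leaf extract before partitioning, before drying, after drying and just before injection, alongside unspiked portions. The step across which recovery improves is responsible. A low final spike indicates a detection problem, such as quenching.

If drying remains unreliable, replace it with back-extraction into a small volume of neutral buffer, checking that the pH stays near 7.

Before using valuable samples, run a full-sized batch including old leaves, aiming for recovery above 80% and replicate variation below 15%. Add the internal standard at the start, ideally deuterated salicylic acid if LC-MS is available, because o-anisic acid does not track evaporative losses reliably.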